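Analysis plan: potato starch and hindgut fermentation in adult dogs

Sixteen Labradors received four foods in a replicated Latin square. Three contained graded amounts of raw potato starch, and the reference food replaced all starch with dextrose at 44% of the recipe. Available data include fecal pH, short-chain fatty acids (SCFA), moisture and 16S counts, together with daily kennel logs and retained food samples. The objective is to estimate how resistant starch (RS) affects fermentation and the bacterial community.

Tolerance will determine which diets enter the RS analysis. This much dextrose can cause diarrhea, probably by drawing water into the bowel. The accompanying high pH, low SCFA and disturbed microbiota would make any starch diet look prebiotic against the reference.

1. Before examining fermentation, we will tabulate stool score, fecal dry matter, intake and weight change by diet. The target score is 3.5–4, from 1 (liquid) to 5 (hard). Collected fecal mass will not substitute, because liquid stool escapes collection.

2. If the reference caused diarrhea, we will report that as the likely source of its differences and estimate RS effects among tolerated diets only. If just one remains, the effect cannot be determined. If stool entries are missing, diarrhea will remain a likely explanation.

3. We will assay RS in the finished foods, noting that glucose-based assays can count dextrose as starch and that ground samples may not predict what reaches the colon.

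4. We will calculate dry-basis SCFA as wet concentration divided by dry matter fraction. This removes water dilution but cannot make a diarrheic reference valid.

5. We will examine all six pairwise contrasts, accounting for dog and period. Potato diets that resemble each other and differ equally from the reference will cast suspicion on the reference.

6. We will interpret Shannon diversity alongside clinical signs, since it can rise during diarrhea.

At low RS levels, even a fourfold range may barely move total SCFA or microbiota. Such an outcome would not show that RS is ineffective, and we will note any processing differences between foods.

Findings vary among laboratories, and no safe dextrose level is established, so our own logs will decide the matter. A reference with normal stools stays in. Any replacement will use pregelatinized starch or thorough extrusion and will be piloted, since its tolerance cannot be assumed.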